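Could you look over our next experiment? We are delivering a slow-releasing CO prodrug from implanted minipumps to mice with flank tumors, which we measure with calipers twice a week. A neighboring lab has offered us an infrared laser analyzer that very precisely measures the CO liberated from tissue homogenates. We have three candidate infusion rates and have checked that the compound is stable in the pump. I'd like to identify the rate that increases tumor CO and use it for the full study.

I would build the pilot around the calipers. The laser reduces instrument noise, but it still counts endogenous CO, and it cannot remove real differences between tumors. An effective infusion may contribute too little to stand out from that pool.

1. Check each rate in healthy mice, recording weight, behavior and carboxyhemoglobin for safety.
2. Randomize roughly six tumor-bearing mice to each rate, and as many to matching pumps containing the CO-depleted compound. This accounts for both the implant and the residual molecule.
3. Follow growth for two to four weeks. For each pair of groups, fit log(volume) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations, clustering by animal.
4. Specify in advance that you will take the lowest tolerated rate with a useful effect and an upper 95% confidence limit for d below zero. Confirm it histologically.

Do borrow the analyzer for descriptive measurements. Evidence for infusion is thin, and it may raise tissue CO where injections don't. Check whether the readings track growth inhibition before letting them influence any later dose choice.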